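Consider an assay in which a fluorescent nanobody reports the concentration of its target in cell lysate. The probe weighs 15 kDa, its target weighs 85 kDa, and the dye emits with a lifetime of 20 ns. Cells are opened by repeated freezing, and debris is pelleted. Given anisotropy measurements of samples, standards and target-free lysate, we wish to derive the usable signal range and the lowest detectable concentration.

The Perrin relation is r = r0/(1 + τ/θ), where r0 is about 0.4, τ is the lifetime and θ is the rotational correlation time. Taking 0.6 ns per kDa gives θ = 9 ns free and 60 ns bound, so r runs from 0.12 to 0.30.

However, θ depends on the surroundings too. Soluble DNA and RNA escape pelleting and may raise viscosity or bind the dye. Suppose they double both correlation times. The endpoints become 0.19 and 0.34, so the blank rises and the span shrinks. Subtracting a constant leaves that span unchanged, and adjusting the optics leaves θ unchanged.

It follows that the polymers must be cut up first. Incubate lysate with a Benzonase-type nuclease and 5 mM MgCl2, initially for 90 minutes at 37 °C, then centrifuge. Increase treatment until a nonbinding probe's reading plateaus, and verify that the target remains whole and soluble. The calculation does not prove the mechanism, so measure the actual reduction against a no-enzyme control.

Only then evaluate 3.3σ/slope, using the standard deviation of digested blanks and a subsaturating calibration in identically treated lysate.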